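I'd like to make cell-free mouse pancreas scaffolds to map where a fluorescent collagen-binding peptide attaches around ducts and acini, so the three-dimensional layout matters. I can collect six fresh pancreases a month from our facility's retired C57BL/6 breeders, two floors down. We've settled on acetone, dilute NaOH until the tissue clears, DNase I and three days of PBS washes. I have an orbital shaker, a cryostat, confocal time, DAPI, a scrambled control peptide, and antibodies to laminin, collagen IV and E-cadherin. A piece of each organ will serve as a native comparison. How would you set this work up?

Your map depends on the matrix keeping its shape once the cells are gone, so is there any reason to expect this tissue's matrix to be unusually weak? That would be a concern in a developing organ, where collagen is still being laid down and crosslinked. Retired breeders are adults with mature matrix, so I would go ahead with your sequence.

Carry the organs up on ice and reserve the native pieces. Treat the rest with acetone, then dilute NaOH just until transparent, followed by DNase I and the three days of PBS washes, shaking gently throughout.

Stain thick cryosections beside the matching native tissue. Nuclei and E-cadherin should be gone, while laminin and collagen IV should form continuous outlines around open ducts and acini. Then collect confocal stacks of the peptide and its scrambled control at identical settings. Include a native section in the peptide staining, since that cheaply shows whether processing has altered the binding pattern.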